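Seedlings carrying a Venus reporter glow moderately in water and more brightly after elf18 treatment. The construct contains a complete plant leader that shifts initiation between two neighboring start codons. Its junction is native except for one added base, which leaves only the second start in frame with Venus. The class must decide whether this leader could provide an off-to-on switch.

Rejecting the leader now would mistake an unfinished junction for a poor switch.

**Why do untreated seedlings glow?** Some ribosomes probably scan past the first start, which frameshifting cannot prevent.

**What should change?** Keep the frameshift, give the first start a strong Kozak context, and add about 15 nucleotides between the starts. Make both additions, because either alone may leak.

**Will induction survive?** It can, even with a stronger first start and no native downstream coding sequence. Evidence covers only one leader, so compare single and combined changes with and without elf18.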